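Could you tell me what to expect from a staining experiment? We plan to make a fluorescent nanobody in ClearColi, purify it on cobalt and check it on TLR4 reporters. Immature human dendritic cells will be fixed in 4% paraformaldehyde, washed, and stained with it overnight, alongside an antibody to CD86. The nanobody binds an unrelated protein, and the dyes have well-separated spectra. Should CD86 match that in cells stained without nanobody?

Most people would ask about spillover, but your choice of dyes covers that.

The subtler issue is that your quality check sees only stimulants that use one particular route, so others pass as absent. ClearColi protein can be silent on TLR4 and still raise CD86, probably through accompanying lipoproteins. For live cultures, I'd ask for polymyxin B treatment and a test on CD14-rich monocytic reporters.

To raise CD86, though, a cell must signal, make protein and deliver it to the surface. Yours will be fixed before they meet the nanobody. The contaminants may well be in the tube, but they can't mature a dead cell. Expect the same CD86 level with and without nanobody, within ordinary staining variation, and prepare it as planned.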